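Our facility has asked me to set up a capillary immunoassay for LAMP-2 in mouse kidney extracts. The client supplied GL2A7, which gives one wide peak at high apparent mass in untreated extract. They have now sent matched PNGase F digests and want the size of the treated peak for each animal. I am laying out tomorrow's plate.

This instrument draws a peak only where antibody binds, so it inherits the antibody's limits. On westerns, GL2A7 can lose mouse LAMP-2 altogether after PNGase F. My working prediction is therefore a flat trace, with no treated peak to size. Eliminating the membrane transfer will not restore an epitope.

I will hold the full plate until I have an antibody with demonstrated binding to deglycosylated LAMP-2. I will look first at cytoplasmic tail reagents and check which isoforms they cover.

The blot evidence is slim and conflicting, and I need to see what happens in capillaries. For that, one extract will do, divided into a digest and a mock with the same buffer and heating. Each gets GL2A7, the replacement, and the LAMP-1 antibody C54H11 in separate capillaries.

A normal mock peak and shifted LAMP-1 would make lost binding the likely reason for a flat GL2A7 trace. A smaller peak with the replacement would confirm it, and that is the peak I would report. If the mock goes flat too, I will investigate handling.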